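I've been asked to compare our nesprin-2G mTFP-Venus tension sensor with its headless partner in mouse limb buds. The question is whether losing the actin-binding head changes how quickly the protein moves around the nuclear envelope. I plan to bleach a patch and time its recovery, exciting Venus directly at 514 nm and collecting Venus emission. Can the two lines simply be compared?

Ordinarily I'd use headless as the reference, which goes wrong when its FRET is taken to mean zero force: in mouse limb bud, this sensor has a shorter donor lifetime than its control despite responding to relaxation.

Here, though, I'm exciting the acceptor directly. Its recovery reports protein movement regardless of how much energy the donor would transfer, so no zero-force baseline enters the calculation. Any mobility change from removing the head is exactly what we want to measure. I'll normalise the recovery curves as usual and compare half-times between the lines.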